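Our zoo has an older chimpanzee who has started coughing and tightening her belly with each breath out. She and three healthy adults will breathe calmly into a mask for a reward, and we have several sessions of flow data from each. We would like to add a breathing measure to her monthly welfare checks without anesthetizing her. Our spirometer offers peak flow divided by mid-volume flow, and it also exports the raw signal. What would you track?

A slow stretch of exhalation can take a great deal of time while moving hardly any air. Indices read at a given volume can therefore miss it. Dogs with severe bronchial collapse may empty quickly and then trickle for most of expiration, yet have an ordinary value for your spirometer's ratio.

Export the signal, check its zero, and plot five to ten calm breaths against time. Count expiratory time, Te, up to the next sustained inspiration. Track the monthly medians of two measures.

The first is the time from flow falling below 25% of its expiratory peak until expiration ends, divided by Te. The second is 100 × ∫V(t)dt / (tidal volume × Te), where V(t) is the air still to be exhaled. Fast emptying with a long tail raises the first and lowers the second.

Check that the pattern repeats and that a loose mask or pause does not explain it. These measures are unvalidated in chimpanzees, so compare her with your healthy adults and with any later airway examination. Normal values cannot rule out collapse.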